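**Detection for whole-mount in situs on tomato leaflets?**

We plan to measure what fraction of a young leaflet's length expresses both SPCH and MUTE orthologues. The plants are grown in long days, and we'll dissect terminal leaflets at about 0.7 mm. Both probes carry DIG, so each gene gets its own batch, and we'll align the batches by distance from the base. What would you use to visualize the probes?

**Best answer**

Your overlap is calculated from the edges of two patterns, and edges are often where positives are fewest. Whenever a method registers dense signal more reliably than sparse signal, patterns get trimmed, and their intersection can vanish while both still look convincing. If your SPCH cells become widely spaced toward the tip, you could underestimate the shared fraction and infer a neat succession of zones.

There is a specific reason to suspect this. In whole leaf primordia, alkaline phosphatase with NBT/BCIP can overlook lone SPCH cells beyond the strong basal zone, so the domain looks too short and shares too little with MUTE. Lower sensitivity is the probable explanation. The evidence is thin, and you would need to develop matched leaflets both ways to learn whether tomato is affected.

I'd take the measurements from tyramide-amplified fluorescence, which is worth using although your genes are in separate tubes. Keep your DIG probes. Quench endogenous peroxidase, block, and incubate with mouse anti-DIG followed by peroxidase-conjugated goat anti-mouse, washing after each. Develop with Alexa Fluor 488 tyramide under conditions that leave sense controls empty. Clear for two days in ClearSee containing 1% Calcofluor White, then scan the entire length by confocal, scoring granular clusters inside epidermal cell outlines.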